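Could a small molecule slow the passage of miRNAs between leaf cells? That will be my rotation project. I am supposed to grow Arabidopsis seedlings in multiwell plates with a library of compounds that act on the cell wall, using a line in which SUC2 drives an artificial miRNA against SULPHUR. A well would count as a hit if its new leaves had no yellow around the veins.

A useful compound might only halve transport, so would I notice that? The mutants *pmr5* and *pmr6* lose at least that much dye movement, roughly speaking, and their vein halos are smaller but still plain to see. That is the behaviour of two pectin mutants in Col-0 leaves, and it may not carry over to chemicals. Still, demanding complete halo loss looks like a poor bet.

My first choice is a line making the miRNA from ATML1 in the epidermis, where blade bleaching depends on transfer to the mesophyll. I'll measure yellow area over rosette area and flag partial regreening relative to solvent controls. A pilot plate containing *pmr5* with the same reporter will tell me whether a known defect shows up under my growth conditions.

Some compounds may also lower the amount of miRNA. Before dropping those, I'll compare the mesophyll/epidermis miRNA ratio in treated and control seedlings, keeping compounds that reduce it and checking AGO1 loading afterwards.

I'll get ATML1 reporter seed and set up the pilot.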